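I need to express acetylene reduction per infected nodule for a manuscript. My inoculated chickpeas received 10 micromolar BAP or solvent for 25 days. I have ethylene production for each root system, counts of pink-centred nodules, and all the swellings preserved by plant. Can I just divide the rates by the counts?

Rebuild the denominator from stained sections, including the pink specimens. Mature BAP-induced chickpea pseudonodules can be pink and have peripheral vasculature without rhizobia, so your counts could understate activity per infected nodule.

Section each swelling centrally and stain with 0.05% toluidine blue, pH 4.4. Count only structures whose large central cells have dark purple contents, disregarding walls, then divide each plant's rate by that count. Evidence for the misleading colour is sparse, so compare uninoculated BAP-treated roots with inoculated solvent-treated roots to check both colour and staining.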